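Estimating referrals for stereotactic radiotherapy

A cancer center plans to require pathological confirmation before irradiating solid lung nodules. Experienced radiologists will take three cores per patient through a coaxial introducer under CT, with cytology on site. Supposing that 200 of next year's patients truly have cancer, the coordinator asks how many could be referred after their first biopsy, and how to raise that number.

Aspirate after coring, even when cores look adequate, and fix some aspirate in formalin for a cell block. Each specimen samples the nodule incompletely. Cores miss about a tenth of cancers, here 20, and blocks about three tenths, here 60. When malignancy in either counts, only shared failures remain. The failures overlap only partly, probably because aspiration gathers cells when cores are scant or misplaced. The block recovers about half of the 20, so confirmations equal 200 − 20 + 10. Collect both, budget for roughly 190 referrals, and pursue suspicious negatives.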